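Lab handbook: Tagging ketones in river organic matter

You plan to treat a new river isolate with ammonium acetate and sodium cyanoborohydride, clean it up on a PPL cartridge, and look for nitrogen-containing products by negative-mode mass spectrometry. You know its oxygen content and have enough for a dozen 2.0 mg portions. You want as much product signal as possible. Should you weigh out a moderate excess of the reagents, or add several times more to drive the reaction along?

Signal measured after cleanup reflects recovery as well as reaction yield, and more reagent does not always raise it. With Suwannee River organic matter, five times the dose below, for both reagents together, can roughly halve the nitrogen-containing signal. Nobody knows whether less amine forms or less is recovered and detected. For your isolate this is a risk, so start with the moderate excess and check it once.

1. Calculate 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, written 10/2. For 2.0 mg of sample holding 0.0519 mmol of oxygen, these are 40.0 mg and 6.52 mg.
2. Prepare duplicates at 0/0, 2/0.4, 10/2 and 50/10. You need doses on both sides because an overdose can look like an underdose.
3. Prepare another 10/2 pair to top up to 50/10 just before workup. It shows whether extra reagent lowers the signal with almost no time to react.
4. Add the acetate in 1 mL of anhydrous methanol under argon, then the cyanoborohydride after 30 minutes. Omit molecular sieves, which cost carbon recovery for little gain. React for 48 hours at room temperature.
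5. Evaporate the methanol, redissolve in 250 mL of pH 2 water, record the pH and extract on a 1 g PPL cartridge. Use a fume hood, because acid can release hydrogen cyanide.
6. Search for gains of 1.0316 Da per ketone. To suppress false positives, require product-to-precursor ratios to exceed those in reagent-free controls by a factor tuned on control replicates, about 1.5–1.8.
7. Compare nitrogen-containing signal and extracted nitrogen per carbon, since the latter does not depend on ionization.
8. If 50/10 matches or beats 10/2, adopt the lowest dose that gives the maximum. If both 50/10 and the topped-up pair drop, try correcting the pH or desalting, then retest. If only 50/10 drops, stay near 10/2 and extend the time when you need more conversion.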